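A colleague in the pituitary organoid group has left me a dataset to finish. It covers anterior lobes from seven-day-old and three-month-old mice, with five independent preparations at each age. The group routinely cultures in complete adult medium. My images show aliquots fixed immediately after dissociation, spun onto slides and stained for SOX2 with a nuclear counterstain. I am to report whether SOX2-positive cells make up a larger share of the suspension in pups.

First I'll calculate one SOX2-positive fraction per independent preparation, dividing positive nuclei by all intact nuclei scored. That gives me five values per age. Fields from the same slide are subsamples, so they won't count as extra replicates.

Does the group's medium matter here? It would if I were comparing organoid formation, because the rich adult recipe suppresses neonatal outgrowth and can hide an age difference. That job would call for growing both ages in a reduced medium too. These aliquots were fixed straight after dissociation, however, so culture had no opportunity to affect them. The ordinary staining analysis answers the question.

I'll mask the file names, set the positivity threshold against the staining controls, and apply the same rules for debris and clumps throughout. Then I'll plot all ten fractions and compare the ages with Welch's t-test, giving the difference with a confidence interval. My write-up will describe this as SOX2-positive frequency in the dissociated suspension, and I can finish it with the images already in hand.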